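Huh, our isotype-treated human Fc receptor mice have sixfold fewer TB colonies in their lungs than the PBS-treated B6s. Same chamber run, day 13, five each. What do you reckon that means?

My bet is a difference between the mouse lines, since even untreated FcγR-humanized mice can carry fewer lung bacteria than B6s at two weeks, then catch up by about four. But you changed both strain and treatment, so this experiment can't separate them. Sixfold is about 0.8 log, more than usual scatter with five per group, provided one or two animals aren't driving it. I'd consider these in order:

1. The humanized mice may restrict early growth, though whether through their receptors, genetic background or colony microbiota is unclear. If so, they need their own baseline, and sharing bedding beforehand can reduce the microbiota contribution.
2. The isotype preparation may be active. Check endotoxin, aggregates by size exclusion, and binding to TB antigens by ELISA, and replace it if any look wrong.
3. Deposition or processing may have differed, even within one run. Look at day-one counts if you have them, chamber positions, dilution records and whether the low counts track with cage or harvest order.

Plot the individual log counts and check the antibody first. Then run PBS and isotype in both strains, five or six per group, with day-one counts for each strain. If humanized mice stay low on PBS, it's the mice. If counts fall only with isotype, switch to another irrelevant clone. Extra PBS groups at days 21 and 28 would show when the gap closes.

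Meanwhile, judge any test antibody against isotype-treated humanized mice, because comparing it with the B6s could make an inactive antibody look protective. I'd harvest around day 21, with a second dose on day 10, since low control counts may leave less room to see protection.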